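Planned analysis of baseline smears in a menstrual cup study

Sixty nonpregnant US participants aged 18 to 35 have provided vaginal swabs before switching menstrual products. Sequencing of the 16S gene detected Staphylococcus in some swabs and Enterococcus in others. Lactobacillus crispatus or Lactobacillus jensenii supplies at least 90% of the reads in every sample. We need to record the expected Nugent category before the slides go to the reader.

How well a profile translates into Nugent points depends on which organisms dominate it. Where Enterococcus or Staphylococcus dominates, the points suggest an intermediate result, yet smears are most often low. Here those genera are minor members, and every sample is at least 90% Lactobacillus, so we will use the standard translation.

Abundant large Gram-positive rods earn few or no points, and scarce small or curved rods add little. We will record 0–3 as the expected category for all participants and proceed with routine blinded reading.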